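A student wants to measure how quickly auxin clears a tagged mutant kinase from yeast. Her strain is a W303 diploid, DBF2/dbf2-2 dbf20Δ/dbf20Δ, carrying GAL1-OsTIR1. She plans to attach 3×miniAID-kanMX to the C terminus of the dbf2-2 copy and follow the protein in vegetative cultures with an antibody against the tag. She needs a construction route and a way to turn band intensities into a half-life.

Start with what keeps the cells alive. Total activity is the sum of the contributions from every DBF2 and DBF20 copy. When dbf2-2 is the sole contributor, one or three C-terminal miniAID repeats push that sum below the survival threshold without induction, and CDC14-TAB6-1 must be introduced beforehand. This diploid has a wild-type DBF2 copy, which supports growth whatever activity the tagged copy loses. She can tag directly.

Now consider how the bands arise. Protein amount P changes as dP/dt = s − kP, where s is synthesis and k is the loss rate after auxin addition. The amount approaches a plateau, P∞ = s/k, so P(t) − P∞ = (P₀ − P∞)exp(−kt). The excess above the plateau halves every ln(2)/k minutes. This gives the procedure.

1. Transform the diploid with the cassette, allow recovery in YPD, and select on YPD with G418 at 25°C.
2. Check both junctions by PCR. The cassette can enter either homolog, so amplify the coding region with one primer inside the tag and sequence it. Keep independent clones with the tag on dbf2-2 and an intact, untagged DBF2.
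3. Grow cells in 2% raffinose at a fixed temperature, and add 1% galactose to induce OsTIR1 before starting the clock.
4. Split the culture, adding 0.25 mM indoleacetic acid to one half and solvent to the other.
5. Sample at 0, 10, 20, 40, 60 and 120 minutes, adjusting the spacing if loss is very fast or slow.
6. Blot within the linear detection range, subtract background, and normalize to total protein.
7. Fit the equation and report ln(2)/k with the plateau. This is an apparent half-life, because k includes dilution by growth.

The cultures should keep dividing in auxin because untagged Dbf2 remains. The blot, compared with the solvent control, is what shows whether degradation worked.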